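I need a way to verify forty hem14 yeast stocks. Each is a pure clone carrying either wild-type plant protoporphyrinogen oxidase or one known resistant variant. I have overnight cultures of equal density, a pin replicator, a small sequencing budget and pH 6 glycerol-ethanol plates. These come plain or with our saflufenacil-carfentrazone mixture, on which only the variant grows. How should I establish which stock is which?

Uneven inocula would be the standard objection to a growth test, but these cultures are matched for density.

Using the plates would mean asking two different compounds to work at one acidity. A common setting can shortchange one of a pair, as when a simulation scales all charges alike and makes calcium bind too weakly while treating magnesium acceptably. Saflufenacil may well be shortchanged here, since it inhibits yeast better at pH 3, whereas carfentrazone does better at pH 6.

To mislead me, that handicap would have to bear on my conclusion, as it would if I took growth to prove saflufenacil resistance. But I'm only sorting two known strains, and the mixture separates them. Even if carfentrazone does all the work, every stock gets the same label.

I'll pin all forty onto the existing plain and herbicide plates. Those that grow on both carry the variant, and those that grow only on the plain plate carry wild type.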